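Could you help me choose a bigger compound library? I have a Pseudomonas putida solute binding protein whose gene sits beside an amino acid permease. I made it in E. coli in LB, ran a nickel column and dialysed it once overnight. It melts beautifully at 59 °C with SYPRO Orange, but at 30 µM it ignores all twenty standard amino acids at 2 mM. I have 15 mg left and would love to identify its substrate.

Dialyse it against four successive changes of fresh buffer, stirring strongly, and rerun those twenty amino acids before you buy anything.

Your protein may have brought its substrate along from E. coli. One overnight dialysis can leave plenty behind, because empty sites recapture released molecules. At half occupancy, 30 µM protein with a KD of 0.1 µM should lose ligand about 150 times more slowly than without rebinding.

You might reason that 2 mM would produce a shift anyway. Theory agrees, but in practice an unresponsive protein can gain some 10 °C with the same compound after thorough dialysis. Experience is limited to a few proteins, so I cannot give you odds.

If the repeat is blank, cover the remaining amino acid relatives. Next, unfold in 6 M guanidine hydrochloride, refold with two dialyses, filter, verify a cooperative melt and screen again. A broader library comes last.

Test anything shifting about 2 °C or more by isothermal titration calorimetry. If the stoichiometry is well below one, strip further and see whether it rises.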